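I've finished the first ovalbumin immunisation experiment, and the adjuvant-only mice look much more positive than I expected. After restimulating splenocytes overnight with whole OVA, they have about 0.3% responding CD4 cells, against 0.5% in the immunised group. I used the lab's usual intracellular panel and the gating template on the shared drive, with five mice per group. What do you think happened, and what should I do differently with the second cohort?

I suspect endotoxin in your OVA, which is common in standard grades and activates bystander cells overnight. Your medium-only wells are the quickest check.

1. If only OVA wells are high, switch to low-endotoxin OVA (below 1 EU/mg) for immunisation and recall. Confirm by comparing both preparations on naive splenocytes.
2. If medium wells are also high, check the template against your own controls, excluding dead cells and doublets. Background that survives regating suggests lingering adjuvant inflammation, so harvest later.
3. If controls respond even to clean OVA, suspect carryover during injections, and use separate syringes.

For cohort two, add naive mice and subtract each animal's medium background. Run an overlapping OVA peptide pool alongside, at 1 to 2 µg/ml per peptide for six hours, with brefeldin A for the last four.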